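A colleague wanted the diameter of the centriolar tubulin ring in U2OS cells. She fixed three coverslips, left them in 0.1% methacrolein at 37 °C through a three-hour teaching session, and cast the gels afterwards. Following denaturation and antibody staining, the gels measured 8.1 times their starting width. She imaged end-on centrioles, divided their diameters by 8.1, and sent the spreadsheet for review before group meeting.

A dense structure can expand less than the gel around it, and with methacrolein the shortfall depends strongly on anchoring time. After three hours, expect centrioles to enlarge only about fivefold in an eightfold gel, probably because they are overfixed. Her spreadsheet is therefore likely to understate native diameter by around 40%, although the gels swelled normally.

She should prepare new coverslips and anchor for only 7–10 minutes, keeping 0.1% methacrolein and 37 °C. The solution must come off promptly, followed by two or three 5-minute PBS washes before gelation. A timer matters, because even 20 minutes costs roughly 15% of the diameter.

She should then measure about 20 end-on rings at a consistent level and divide their mean by an independently established native diameter for the same marker. That ratio should equal the new gel factor. The timing rests on limited evidence, so if the two disagree, she should try 3, 7, 10, and 20 minutes before changing denaturation. The condition to keep is the one that agrees with the gel.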